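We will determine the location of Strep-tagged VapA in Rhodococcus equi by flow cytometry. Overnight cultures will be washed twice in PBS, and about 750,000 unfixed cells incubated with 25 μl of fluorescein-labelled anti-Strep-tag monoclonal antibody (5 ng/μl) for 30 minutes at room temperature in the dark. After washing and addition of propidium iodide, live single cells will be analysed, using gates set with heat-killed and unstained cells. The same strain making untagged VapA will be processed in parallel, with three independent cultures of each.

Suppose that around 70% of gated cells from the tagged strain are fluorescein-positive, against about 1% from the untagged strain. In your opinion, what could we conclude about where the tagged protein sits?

The obvious reading is that tagged VapA is exposed on the bacterial surface. An antibody of roughly 150 kDa cannot cross the intact envelope of R. equi, so staining of unfixed, live cells means that the tag is accessible from outside.

That reading would fail if the antibody were entering damaged cells and finding an internal pool. Here, however, the cells are neither fixed nor permeabilised, and those taking up propidium iodide are excluded. A membrane that keeps out this small dye will also keep out an antibody.

It would also fail if the antibody simply stuck to the capsule or lipid-rich wall, or if the signal were autofluorescence. The untagged strain shares those properties and goes through the same staining, yet only about 1% of its cells are positive. Background at that level cannot account for 70%, and gating on single cells limits any contribution from antibody trapped in clumps. Three independent cultures will show how consistent the difference is.

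The remaining 30% need not hold their VapA internally, since cells with lower expression or a less accessible tag may just fall below the gate. Likewise, 70% is the proportion of cells with detectable surface tag, and does not measure what fraction of the protein is outside or show how it is attached.

The straightforward reading holds. Strep-tagged VapA is present on the surface of most live R. equi cells under these culture conditions, with its tag exposed to the surrounding medium.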